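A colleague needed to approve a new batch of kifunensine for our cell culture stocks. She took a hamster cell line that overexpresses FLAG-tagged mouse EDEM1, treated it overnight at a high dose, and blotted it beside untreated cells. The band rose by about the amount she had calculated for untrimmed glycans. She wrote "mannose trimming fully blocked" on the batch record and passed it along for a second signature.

I would hold the signature, because agreement with the calculated mass does not establish a sugar change in this reporter. Under long, high-dose treatment, overexpressed EDEM1 can remain above its control after the N-glycans have been taken off. The protein loses its signal sequence slowly, and accumulation of the uncut form would add some 2–4 kDa, about as much as she expected from mannose. This mechanism has not been demonstrated, and how widely the effect occurs is unknown.

She should return to her two lysates, denature them, and run each with and without PNGase F on a shared gel. The digests must be complete and loaded side by side. If they migrate together, her shift was due to N-glycans. If they remain separated, only the portion of the gap lost on digestion counts as evidence of retained mannose. A residual gap would not mean that the batch is inactive.

For now, the record should say "slower migration, cause not assigned." For future batches, a glycoprotein with efficient signal cleavage would be easier to interpret.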